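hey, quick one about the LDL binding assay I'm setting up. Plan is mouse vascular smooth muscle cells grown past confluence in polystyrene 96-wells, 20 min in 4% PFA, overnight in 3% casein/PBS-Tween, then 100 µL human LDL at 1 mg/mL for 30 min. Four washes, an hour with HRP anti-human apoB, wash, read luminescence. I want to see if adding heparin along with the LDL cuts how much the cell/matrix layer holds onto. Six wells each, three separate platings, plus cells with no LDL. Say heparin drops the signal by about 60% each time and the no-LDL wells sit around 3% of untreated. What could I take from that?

You could conclude that heparin cuts LDL retention by the fixed cell/matrix layer by about 60%. That fits with heparin competing against proteoglycans for apoB, though it doesn't identify the binding sites by itself.

I wondered about LDL sticking to the polystyrene, which your no-LDL wells wouldn't reveal. But the well floor is covered by overgrown cells, and exposed plastic has had an overnight casein/Tween block, so it is very unlikely to supply enough heparin-sensitive signal to explain that drop. Any constant sticking would slightly understate the effect. The 3% background is small too, and subtracting it gives about 62% inhibition. Average the six wells and report the three platings as your replicates.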